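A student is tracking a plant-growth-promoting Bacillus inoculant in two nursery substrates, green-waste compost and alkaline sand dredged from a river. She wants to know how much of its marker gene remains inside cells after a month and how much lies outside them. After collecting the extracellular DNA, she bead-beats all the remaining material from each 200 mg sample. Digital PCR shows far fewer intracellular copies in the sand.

**1. Can she conclude that the inoculant persists better in compost?**

She cannot yet, because the substrates may give up DNA with very different efficiency. Even within a kit's stated load, solids can remove more DNA from the yield than their attached cells contribute, perhaps by binding it or cushioning cells. An unfavourable sediment can cost nearly all of it, whereas compost, soil and sludge may yield more with their solids included.

**2. Which preparation should she start with for each substrate?**

For sand, she adds 800 µL of 0.12 M sodium phosphate (pH 8) and 50 mg of acid-washed polyvinylpolypyrrolidone per 200 mg, mixing gently twice for 5 minutes with chilling between. She collects the supernatant after 10 minutes at 500×g, then repeats the wash and spin twice with 400 µL. She spins the pooled liquid for 30 minutes at 10,000×g. All spins are at 4 °C. The supernatant is purified without lysis for extracellular DNA, and only the cell pellet is bead-beaten in lysis buffer.

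For compost, she uses 5-minute washes in phosphate-buffered saline, first with 5 mM EDTA, then with 0.125% trypsin followed by its inhibitor. The spins are unchanged, but she lyses cells and solids together.

**3. How does she find out whether those choices are right?**

Findings differ among laboratories and few sediments have been examined, so she tests both substrates. Replicates receive distinguishable gram-positive cells, gram-negative cells and free DNA, about 10^7 copies each. After 15 minutes, she processes them with identical buffers, extracting pellet alone, solids alone, and both combined. She measures each spike's unique single-copy target in both DNA fractions by digital PCR, diluting to detect inhibition.

Percent recovery equals 100 × copies per µL of eluate × elution volume ÷ copies added.

Wherever combining lowers recovery below the pellet alone, she omits the solids or extracts them separately. These results also set her elution volumes and dilutions. Because month-old residents probably cling harder than fresh spikes, she also compares native 16S yields and community profiles.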